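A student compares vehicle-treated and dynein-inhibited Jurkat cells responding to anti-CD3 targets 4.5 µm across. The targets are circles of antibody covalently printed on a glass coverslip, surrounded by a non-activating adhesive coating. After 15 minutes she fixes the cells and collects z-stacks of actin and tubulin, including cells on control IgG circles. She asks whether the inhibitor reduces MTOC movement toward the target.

**1. What is the natural first analysis?**

Count cells whose MTOC is centered over the target and close to it, then compare treatments.

**2. When does closeness mislead, and does that apply here?**

It misleads when Jurkat cells engulf anti-CD3 beads, which can then neighbor the MTOC without a surface synapse. Her targets are bonded to flat glass and cannot be engulfed.

**3. How should she proceed?**

She should score as planned in xz and yz views, setting the cutoff from the control circles and also reporting MTOC height relative to cell height.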